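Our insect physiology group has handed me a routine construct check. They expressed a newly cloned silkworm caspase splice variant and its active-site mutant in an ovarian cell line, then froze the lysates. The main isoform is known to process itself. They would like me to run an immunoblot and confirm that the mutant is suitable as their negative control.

Rejecting the mutant because it shows fragments could waste a perfectly good control. It loses only its own cutting ability, so other proteases, including the cells' caspases, may still process it. This variant may also cleave itself less readily than the main isoform. Either an intact or a fragmented mutant is plausible.

I will compare fragments as a share of fragment plus full-length signal. Equal shares suggest other enzymes, while a drop suggests that the construct's activity contributes. Approval will depend on a substrate assay, where only the wild type should exceed empty-vector background.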